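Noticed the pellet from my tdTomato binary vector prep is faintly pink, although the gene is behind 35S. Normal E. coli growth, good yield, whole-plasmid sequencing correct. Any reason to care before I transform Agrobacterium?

No, go ahead and transform. The 35S promoter is slightly active in E. coli, and a multicopy plasmid can make enough tdTomato to tint the pellet. With normal growth and the correct sequence, there is nothing to fix.

Agrobacterium may express it too, so unless the gene contains an intron, check that any early red signal on explants is inside plant cells before scoring it.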